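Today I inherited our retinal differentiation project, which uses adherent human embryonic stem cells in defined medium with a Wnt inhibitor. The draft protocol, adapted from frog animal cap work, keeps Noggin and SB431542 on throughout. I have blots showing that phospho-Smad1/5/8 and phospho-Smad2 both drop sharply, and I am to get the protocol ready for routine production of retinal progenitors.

These bands fade when signaling falls, whichever fate follows. In frog caps, dual blockade favors retina, and truncated type II BMP receptor can suppress Smad2 while only partly blocking BMP. There I would titrate against both phospho-Smads and stop before Smad2 drops, possibly finding no selective dose. In my cells, sustained dual blockade may instead repress eye-field genes, and even early SB431542 alone may hurt. The evidence is narrow and labs disagree, so I will first compare Noggin with and without SB431542, scoring eye-field transcripts and retina formation.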